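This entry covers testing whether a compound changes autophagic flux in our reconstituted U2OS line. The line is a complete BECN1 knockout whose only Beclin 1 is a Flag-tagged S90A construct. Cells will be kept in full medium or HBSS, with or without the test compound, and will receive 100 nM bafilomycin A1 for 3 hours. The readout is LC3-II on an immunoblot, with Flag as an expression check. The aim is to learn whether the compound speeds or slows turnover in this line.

Run the standard flux assay. In U2OS cells carrying wild-type Flag-Beclin 1, this bafilomycin treatment induces S90 phosphorylation even in full medium, which matters when the same lysates are used to judge starvation signaling. Here, every Beclin 1 molecule has alanine at position 90. Alanine cannot be phosphorylated, so the drug cannot produce that signal, whichever kinase is normally responsible.

1. Seed eight wells at equal density, covering both media, with and without compound, with and without bafilomycin. Each condition needs its own pair, because LC3-II abundance alone cannot distinguish faster formation from slower degradation.
2. Rinse the starvation wells and switch them to HBSS, and give the others fresh full medium. Rinsing removes leftover nutrients that would weaken starvation.
3. Add the compound or its solvent, then add 100 nM bafilomycin or matching vehicle for 3 hours. Keep the total solvent equal so that it cannot explain a difference between wells.
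4. Wash with cold PBS and lyse all wells together with protease inhibitors. A common harvest keeps exposure times equal.
5. Load equal protein on a gel that separates LC3-I from LC3-II, and probe for LC3, Flag and a loading control. Flag shows whether construct expression is comparable across wells.
6. Quantify unsaturated bands and normalize LC3-II to the loading control. Saturation would flatten the accumulation that you are trying to measure.
7. For each condition, calculate flux as LC3-II with bafilomycin minus LC3-II with vehicle. This estimates the amount that lysosomes would have degraded during the treatment.
8. Repeat in at least three independent experiments, since blots and cultures vary from day to day.

Leave out phospho-S90 blots and N-acetylcysteine wells, which would control for an event that cannot occur in this line. Report the compound's effect by comparing flux with and without it in each medium.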